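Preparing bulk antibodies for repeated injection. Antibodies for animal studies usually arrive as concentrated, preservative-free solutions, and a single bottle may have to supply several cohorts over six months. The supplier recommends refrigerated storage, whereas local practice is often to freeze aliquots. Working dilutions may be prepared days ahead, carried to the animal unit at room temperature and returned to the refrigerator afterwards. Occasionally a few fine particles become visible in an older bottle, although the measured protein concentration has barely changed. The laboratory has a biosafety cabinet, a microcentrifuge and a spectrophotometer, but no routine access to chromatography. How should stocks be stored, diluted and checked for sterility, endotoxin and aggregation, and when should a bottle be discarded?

Follow the supplier and refrigerate stocks undiluted at 2 to 8°C, since freezing can cause aggregation. On arrival, divide the bottle in the cabinet into sterile, pyrogen-free tubes, one per cohort.

Dilute in endotoxin-free PBS on the day, carry only what you need and discard leftovers.

Before each cohort, inspect the stock and compare A280 and A350 with arrival readings. Rising A350 suggests aggregation, which concentration alone misses. Culture a sample in broth for 14 days and use an LAL kit, aiming below 1 EU/mg. Outsource size-exclusion analysis for critical studies.

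For a few particles, spin at 10,000 g for five minutes, filter at 0.22 µm and retest, remembering that soluble aggregates and endotoxin remain. Discard for cloudiness, recurring particles, growth, excess endotoxin or lost activity.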